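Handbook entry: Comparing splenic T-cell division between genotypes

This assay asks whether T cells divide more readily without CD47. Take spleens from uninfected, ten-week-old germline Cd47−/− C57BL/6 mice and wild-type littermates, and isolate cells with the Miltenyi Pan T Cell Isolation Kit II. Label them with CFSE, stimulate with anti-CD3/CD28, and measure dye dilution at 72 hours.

Most people would plate equal total counts, but immature NK cells lack the kit's depletion targets, and knockout preparations retain more of them.

1. Before labeling, stain both genotypes for viability, CD3, CD4, CD8 and NK1.1, because DX5 misses these contaminants.
2. Plate 100,000 divided by the CD3+ fraction of live cells, so every well receives 100,000 T cells.
3. Restain at harvest, because NK1.1+ cells also divide, especially in knockout wells.
4. Since stimulation lowers surface CD3, report CFSE dilution within NK1.1-negative CD4+ and CD8+ cells.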